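Dear colleague,

On day six, a flask of prostate cancer cells given a low dose of an MTAP enzyme inhibitor can look entirely unbothered, while another cancer line is already responding. By day twelve, the prostate cells may prove highly sensitive too. Possibly they buy time by producing more of the enzyme.

What I take from this is that a positive control shows an assay can work, without showing that everything else has had long enough. That brings me to your plan.

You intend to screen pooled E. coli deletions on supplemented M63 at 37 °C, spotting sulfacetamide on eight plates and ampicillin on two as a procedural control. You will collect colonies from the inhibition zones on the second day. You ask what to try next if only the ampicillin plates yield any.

You would be letting one treatment's pace set the allowance for another. Under that arrangement, whatever takes longer gets labelled a failure, and the successful control makes the label persuasive. Ampicillin is your promptly responding line, and sulfacetamide your prostate line. The biology differs, since your resistant cells are held back by continuing partial inhibition, but you too would miss real positives and might abandon a productive screen.

Before changing anything, keep incubating. Sulfonamide plates need about a week, whereas other classes are ready in 48 hours. Take a photograph on the second day, write "too early" beside any empty zone, and score on day seven. Include parent-only plates for the whole period, since late colonies can also come from spontaneous mutation or weakening inhibition. Sequence what appears, and give your candidates the same full week when you retest them.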